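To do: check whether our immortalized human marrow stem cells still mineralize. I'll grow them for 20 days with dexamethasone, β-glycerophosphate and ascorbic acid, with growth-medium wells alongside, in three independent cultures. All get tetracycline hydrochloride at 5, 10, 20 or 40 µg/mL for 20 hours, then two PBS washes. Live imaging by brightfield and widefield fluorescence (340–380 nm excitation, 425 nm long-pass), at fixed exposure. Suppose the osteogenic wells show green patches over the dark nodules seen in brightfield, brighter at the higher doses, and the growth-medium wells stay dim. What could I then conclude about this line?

The interpretation rests on what makes the nodules fluoresce. Tetracycline binds calcium in mineral deposits, remains bound through washing and emits yellow-green light under near-ultraviolet excitation. The stated filters suit it, and green patches coinciding with dark nodules are the expected pattern.

Autofluorescence deserves consideration because collagen and cellular NADH are also excited at 340–380 nm, and a 425 nm long-pass filter admits their emission. Thick nodules could therefore look brighter than a monolayer without containing mineral. That emission is mainly blue, however, and would not be expected to increase with tetracycline dose. Green fluorescence that strengthens with dose at fixed exposure is hard to explain this way. Free or intracellular tetracycline is also an unlikely main source, since the growth-medium cells receive the same doses and washes and stay dim.

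A second possibility is that phosphate released from β-glycerophosphate precipitates with calcium without organized bone matrix formation. Tetracycline would label that material too. Precipitation from the medium alone would tend to give scattered or diffuse deposits, so confinement to nodules favours cell-associated mineralization. The distinction would matter more for a claim about bone quality than for this check. A single 20-hour labelling period at the end of culture is also too brief to plausibly account for established nodules.

The supported conclusion is that the line still deposits calcium mineral in response to osteogenic induction by about day 20, provided the pattern holds across the three cultures. The greater brightness at higher doses reflects more label on the deposits and does not mean that more mineral formed. The lowest dose giving clear contrast without saturating the camera is suitable for future checks. Osteoblast markers or mineral characterization would be needed only for the stronger claim that the cells produce mature, bone-like tissue.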